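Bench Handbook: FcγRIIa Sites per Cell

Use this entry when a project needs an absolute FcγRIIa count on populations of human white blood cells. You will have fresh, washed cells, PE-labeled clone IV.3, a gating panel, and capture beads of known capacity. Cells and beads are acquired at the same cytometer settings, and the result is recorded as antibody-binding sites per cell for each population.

IV.3 also binds FcγRIIb at the concentrations that counting requires.

1. Chill cells in azide buffer to stabilize receptor numbers.
2. Add validated Fc block, which limits Fc-mediated binding but cannot stop this cross-reaction.
3. Give every measurement tube unlabeled 2B6-N297Q, 10 µg/mL for about 15 minutes, because exposed FcγRIIb inflates counts.
4. Add saturating IV.3 without washing, so that the blocker remains present.
5. Compare with an unblocked tube, since experience differs among labs. B cells should fall near background while monocytes hold steady. Increase 2B6 if B cells remain positive.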